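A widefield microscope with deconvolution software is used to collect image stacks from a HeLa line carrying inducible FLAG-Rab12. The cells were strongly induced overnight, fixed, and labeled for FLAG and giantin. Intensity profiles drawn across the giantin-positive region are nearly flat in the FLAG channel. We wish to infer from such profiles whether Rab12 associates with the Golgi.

Let M be membrane signal and C be cytosolic signal. Golgi contrast is approximately (M + C)/C = 1 + M/C. Overexpression makes C large, regardless of tag position, so contrast approaches one.

We must therefore shrink C, and do so before fixation crosslinks it. Digitonin opens the cholesterol-rich plasma membrane while largely sparing internal ones. Hence, give unfixed cells 40 µg/mL digitonin in acetate buffer for 5 minutes on ice, wash out the cytosol, then fix. Extraction-resistant M now stands out.

Practical experience is mixed, so compare profiles with and without extraction.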